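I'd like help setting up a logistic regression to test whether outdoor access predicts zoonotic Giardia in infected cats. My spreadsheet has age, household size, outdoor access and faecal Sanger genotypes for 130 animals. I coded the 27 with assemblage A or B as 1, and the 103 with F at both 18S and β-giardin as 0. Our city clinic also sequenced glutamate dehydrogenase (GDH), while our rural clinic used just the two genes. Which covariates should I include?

Repair the outcome variable before choosing covariates, because some zeros may be cats carrying both F and B. The 18S and β-giardin PCRs can each favour F and often miss B, leaving clean, matching sequences. GDH can reveal those infections, so your city cats had more opportunity to score 1. If rural cats go outside more, testing differences could create or hide an association.

1. Run GDH on the rural extracts and repeat failed city reactions. Confirm with known DNA mixtures that your panel finds A and B alongside F, since evidence on particular primers is sparse. Add assemblage-specific assays if necessary.
2. Code 1 for dependable A or B at any locus. Code 0 only where assays covering both worked and found neither. Leave the others undetermined.
3. Tabulate minimum zoonotic frequency and undetermined counts by clinic and outdoor access.
4. Fit outdoor access, age and clinic among cats with a successful full panel, applying that requirement to positives too. Amplification success may be selective, so also refit using all cats, assigning undetermined ones to 0 or 1 separately in each exposure group.

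If few cats remain or the conclusion changes, these data cannot yet settle your question.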